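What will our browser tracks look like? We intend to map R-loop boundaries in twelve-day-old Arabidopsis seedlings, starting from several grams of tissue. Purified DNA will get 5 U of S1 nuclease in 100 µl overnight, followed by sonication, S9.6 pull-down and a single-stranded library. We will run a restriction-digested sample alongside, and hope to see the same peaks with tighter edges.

Too little material is the common fear, but several grams of seedlings is plenty. More important is that your target must sit in a degrading enzyme and emerge unchanged while everything attached to it is cut away. An enzyme's reputation for attacking one structure does not establish that it spares another, and imperfect selectivity can distort the signal as well as reduce it.

You are relying on S1 to remove single-stranded DNA and leave RNA–DNA hybrids. Expect weaker enrichment at known peaks, poorer agreement with the strand-specific restriction map, and unreliable boundaries. Hybrid degradation may be responsible, but this has not been shown. Any narrow peaks could tempt you to claim precision that you do not have.

The tracks you want come from mung bean nuclease, and S1 is not interchangeable with it. It removes the displaced strand and cuts the junctions while leaving hybrids largely intact. Use 5 U in 100 µl overnight at 37 °C, titrating if your supplier is not TaKaRa. Keep the restriction control. Your peaks should match its loci and strands, usually be shorter, and have far fewer edges within 5 bp of restriction sites.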